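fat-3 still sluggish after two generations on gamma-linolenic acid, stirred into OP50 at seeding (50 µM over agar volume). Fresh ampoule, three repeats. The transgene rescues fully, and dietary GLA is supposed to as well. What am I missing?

I'd suspect delivery first. If your ampoule is the free acid, try GLA methyl ester at the same dose, with a matched solvent control. Added at seeding, a free acid can fail where its ester rescues, probably because the ester crosses membranes more easily. That isn't certain for GLA, so run both.

GLA added at seeding also sits in a thin film exposed to air, where even fresh material oxidises, and a saturated OP50 culture may incorporate little. Your dose is also on the low side. To address these, put GLA sodium salt into NGM cooled to 55°C with 0.1% Tergitol NP-40, trying 0, 80 and 160 µM alongside your current method. Grow the lawns for two days in the dark, add eggs, and move the worms to fresh plates every couple of days. Avoid going much higher, because GLA is elongated to DGLA, which can cause sterility.

The quickest way to settle it is GC of fatty acid methyl esters from washed worms and their lawn. Little GLA in the lawn means it is being lost before they eat it. Successful feeding should restore C20 PUFAs in the worms, so look for DGLA, arachidonic acid and EPA. Without GC, use growth rate and brood size as independent signs of rescue.

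If GLA gets in but the C20s stay low, feed EPA or arachidonic acid (as methyl esters if added at seeding) to bypass conversion. If the lipids recover but movement doesn't, count thrashes in stage-matched young adults, with N2 on the same plates to reveal any harm from the treatment. A background mutation is unlikely given your full transgene rescue.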